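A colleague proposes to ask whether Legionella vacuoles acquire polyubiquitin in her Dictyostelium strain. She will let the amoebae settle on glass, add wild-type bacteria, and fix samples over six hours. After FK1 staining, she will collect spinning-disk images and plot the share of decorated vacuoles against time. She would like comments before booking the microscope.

Most people would begin by staining whole amoebae, and that is the right place to start. As written, however, the plan could not tell absent recruitment from recruitment lost in background. Bright cytosol is said to conceal the signal in one lab's U937 and Drosophila Kc167 cells. Intact U937 staining succeeds elsewhere, and neither outcome predicts what her amoebae will do.

She should add a 1–2 hour pilot with wild-type bacteria, translocation-defective dotA bacteria and a secondary-only sample, all captured at equal settings without saturated pixels. Infected mouse bone marrow-derived macrophages, where wild-type rings are readily seen, can confirm that the antibody works.

Fluorescence without FK1 means that blocking or imaging needs attention. Dark amoebae without rings call for a look at the antibody, permeabilization and infection. If FK1 fills the cytosol with obscuring signal, a reasonable next attempt is to stain vacuoles from postnuclear supernatants of both infections.

She should book the pilot now, and schedule the six-hour series once a preparation gives obvious wild-type rings with almost none for dotA.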